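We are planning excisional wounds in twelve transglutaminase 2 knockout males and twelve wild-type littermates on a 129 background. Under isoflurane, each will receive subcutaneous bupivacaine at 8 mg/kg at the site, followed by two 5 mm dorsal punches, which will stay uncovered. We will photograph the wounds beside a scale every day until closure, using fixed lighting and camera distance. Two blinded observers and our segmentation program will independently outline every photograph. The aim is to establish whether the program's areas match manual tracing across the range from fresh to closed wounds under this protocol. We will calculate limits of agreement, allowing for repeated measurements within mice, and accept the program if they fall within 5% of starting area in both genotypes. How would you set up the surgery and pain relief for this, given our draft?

Isoflurane with local bupivacaine suits a procedure this short. For a 25 g mouse, your dose is 0.2 mg, or 80 microlitres of a 0.25% solution. That is at the upper end of usual dosing, so treat it as the total for both sites. Some will leave with the punched skin, and the rest will be absorbed over several hours. By the first night, the mice will have two open, inflamed wounds and no pain relief, and that is the gap in your draft.

Would a systemic analgesic compromise the result? Anti-inflammatory drugs and opioids can both influence healing, and transglutaminase 2 takes part in inflammation and matrix repair, so a drug might even affect the genotypes differently. But you are comparing two ways of outlining the same photograph. If a wound closes a day later, the program and the observers see the same delayed wound, and photographing until closure still supplies every size. Withholding relief would buy you nothing for that comparison.

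The same reasoning covers swelling from the injection and the contraction of unsplinted skin, since both change the area presented to either method. Scabs on uncovered wounds could cause real disagreement about the edge, but that is part of what you are testing under this protocol. I see no reason to add dressings or splints, which would change the images you want to validate.

I would keep the surgery as drafted, with the usual warming, eye lubricant and aseptic skin preparation, infiltrating around each site several minutes before punching. Add meloxicam at 5 mg/kg subcutaneously, away from the wounds, before surgery and daily for two further days in both genotypes, with the schedule confirmed by your veterinarian. Score pain twice daily over that period and at photography afterwards, giving buprenorphine to any mouse that needs more. I am less sure that meloxicam alone will suffice for every animal than I am about the measurement, where I see very little risk. Report the regimen as part of the protocol you validated.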